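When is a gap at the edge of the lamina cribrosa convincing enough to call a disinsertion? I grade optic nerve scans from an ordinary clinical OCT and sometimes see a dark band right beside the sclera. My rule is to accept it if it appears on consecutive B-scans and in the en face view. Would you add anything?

Confirm it with polarization-independent imaging before accepting it. Scleral birefringence can hide intact tissue from ordinary OCT, producing a band that passes both your checks.

Rescan densely on a device recording two orthogonal polarization channels, E1 and E2, with balanced reference powers. Locate the band in |E1 + E2|² first, then view the same slice as |E1|² + |E2|². If tissue appears, the band was an artifact. If it stays dark without shadowing, a true defect is supported. Lacking such a device, name your scanner and write "suspected defect; birefringence artifact not excluded."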